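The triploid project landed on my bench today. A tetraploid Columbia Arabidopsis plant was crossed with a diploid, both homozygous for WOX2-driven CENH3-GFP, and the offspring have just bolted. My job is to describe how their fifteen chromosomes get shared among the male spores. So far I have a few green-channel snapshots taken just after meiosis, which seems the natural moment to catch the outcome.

Green dots in these pictures can arise from two sources. Autofluorescence supplies one per cell from meiosis until the mid-uninucleate stage, whereas this reporter lights centromeres only from the late uninucleate stage. My snapshots therefore cannot show segregation. I'll choose swollen, vacuolate, late uninucleate spores and count through each single, decondensed nucleus before mitotic doublets form, expecting a peak at seven or eight. Since success elsewhere has been mixed, I'll confirm the timing first by imaging diploid reporter and transgene-free buds across ages at the same settings.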